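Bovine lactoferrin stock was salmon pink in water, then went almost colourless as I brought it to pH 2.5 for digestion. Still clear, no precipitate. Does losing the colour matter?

No, that is expected, and you can carry on with the digestion. The salmon pink comes from ferric iron bound to lactoferrin. The protein lets go of it below about pH 4, and release is essentially complete by 2.5. A clear, nearly colourless solution is just what you want, and the opened, iron-free protein is easier for pepsin to cut.

The usual conditions are pepsin at 3% of the protein mass for four hours at 37 °C. Recheck the pH during the first hour, as it tends to rise. For antibacterial work, stop by stirring in 1 M NaOH until the pH is stable at 8.0, since the customary heating at 80 °C can weaken the digest. Don't expect the pink to return afterwards, because digestion destroys the binding sites. Some cloudiness on raising the pH is normal and can be spun out.

The released iron is still in the tube, but that rarely matters for an antibacterial digest, since lactoferricin acts on membranes and does not need to bind iron. It matters more if you are studying iron withholding by the intact protein. In that case, dialyse a separate portion against 0.1 M citric acid and then water to make an iron-free control.

If you can, take a small sample before adding pepsin. Running it beside the finished digest on a gel will confirm that the band near 80 kDa has gone.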